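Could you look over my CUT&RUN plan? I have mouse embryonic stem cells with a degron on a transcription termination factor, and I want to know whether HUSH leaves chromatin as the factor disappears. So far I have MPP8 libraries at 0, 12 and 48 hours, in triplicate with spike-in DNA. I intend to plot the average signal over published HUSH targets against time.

That curve could stay flat or climb while HUSH is leaving. MPP8 also binds chromatin independently of HUSH, notably at TRIM28-bound LTR elements, some of which are on your target list. CUT&RUN cleaves near MPP8 whichever complex carries it, and spike-ins cannot tell the complexes apart.

Add TASOR, the defining subunit, at all three time points. Tag it endogenously if you can, because its antibodies are unreliable. Map TRIM28 too.

Sort the untreated peaks into those with both TASOR and MPP8 and those with MPP8 alone. Split these by TRIM28 occupancy, H3K9me3 and repeat family, keeping LINE-1 apart from LTR elements. For each protein and class, plot log2(treated/untreated) from normalized signal.

The TASOR curve is your HUSH curve. Wherever it drops as MPP8 climbs, report HUSH loss with increased independent MPP8 binding. A similar climb at TRIM28-bound peaks that never had TASOR supports that reading.

This divergence is known from one cell type and may not occur with your degron, but only the paired curves will tell you.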